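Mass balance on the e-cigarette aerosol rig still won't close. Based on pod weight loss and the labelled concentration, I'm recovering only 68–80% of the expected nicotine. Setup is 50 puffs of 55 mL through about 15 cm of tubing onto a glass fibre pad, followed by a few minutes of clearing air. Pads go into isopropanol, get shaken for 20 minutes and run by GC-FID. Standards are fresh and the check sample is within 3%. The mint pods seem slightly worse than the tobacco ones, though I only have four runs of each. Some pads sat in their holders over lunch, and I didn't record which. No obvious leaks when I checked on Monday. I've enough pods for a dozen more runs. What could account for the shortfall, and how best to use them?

I'd first suspect the expected value, then losses in the rig.

1. The label or calculation may mislead. Pods can contain less than stated, and treating grams as millilitres overestimates nicotine by about 15%. Assay both flavours in mg/g, which may also explain the mint difference.
2. Aerosol may be depositing before the pad. Rinse the tubing and holder with isopropanol, and shorten the tubing if they hold much.
3. Nicotine may be evaporating from the pad during clearing or standing, especially if it's free base. Clear with just two puffs and extract immediately.
4. Extraction may be incomplete, which your check sample wouldn't necessarily reveal. Spike a pad with weighed e-liquid, and extract for longer if it reads low.

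After the assay, use four runs with your current procedure, four with minimal tubing and four with minimal tubing and clearing. Split each set equally between flavours, randomise the order and leak check each day. Extract promptly, analysing the pad, rinses and a downstream XAD-4 tube separately. Nicotine on that tube means you should keep it permanently.

Weigh the pad holder before and after each run too. Low mass capture points to deposition or leaks, while good mass capture with low nicotine points to the liquid, evaporation or extraction. I wouldn't read much into flavour from four runs each.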